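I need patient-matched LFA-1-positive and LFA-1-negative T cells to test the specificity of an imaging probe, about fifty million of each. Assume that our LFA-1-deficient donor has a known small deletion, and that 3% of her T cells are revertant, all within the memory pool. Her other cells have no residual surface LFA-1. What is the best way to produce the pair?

Leaky expression often spoils a negative control, but your donor's deficient cells have none. Notice instead that your numbers demand many rounds of division from both populations. Cells can persist in the body without being able to multiply in a dish, so finding them doesn't mean that you have a renewable supply.

Her revertants look like a ready-made positive partner. However, on evidence from a handful of patients, such memory cells can fail to proliferate with CD3/CD28 or PHA while deficient cells expand normally. Expect a bulk culture to end up essentially negative. A sorted positive culture may simply sit there, wasting the donation.

Expand the deficient cells, correct the mutation in part of that line, and enrich the corrected cells as your positive partner. Gene correction can restore LFA-1 expression, adhesion and migration. Restain both finished lines before testing the probe. If you also want to see it bind natural revertants, do that on a small sample of uncultured blood.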